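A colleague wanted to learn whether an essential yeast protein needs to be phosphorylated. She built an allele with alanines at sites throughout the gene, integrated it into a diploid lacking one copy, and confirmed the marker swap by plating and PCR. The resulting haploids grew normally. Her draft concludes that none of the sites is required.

Healthy haploids can arise here because the diploid's wild-type copy erases some substitutions during integration, while the marker still lands correctly. Plating and junction PCR miss this, and the loss makes normal growth more likely. Before drawing her conclusion, she should sequence the entire gene from haploids of several independent transformants and count any reverted site as untested. If sites keep reverting, she should supply the complete allele, with its native promoter, on a centromeric plasmid in deletion haploids, verify it again, and compare it with wild type on the same vector.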